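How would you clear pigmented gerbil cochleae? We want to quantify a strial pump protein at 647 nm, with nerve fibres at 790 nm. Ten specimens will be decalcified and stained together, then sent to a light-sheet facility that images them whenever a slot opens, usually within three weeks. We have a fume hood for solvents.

An open-ended wait gives the specimen time to change optically, and an instrument cannot tell that change from your target. In bacterial cultures, coloured wood extract can fade, probably as cells degrade it, concealing growth measured by cloudiness. For you, the danger is tissue gaining light, making late specimens look protein-rich.

Mouse stria does this after one to two weeks in dibenzyl ether, glowing at 647 and especially 790 nm. The mechanism is unknown, and gerbils need checking. I would choose ethyl cinnamate, which keeps mouse samples stable for several weeks. Dehydrate through graded ethanol, finishing overnight in 100%, then clear at least overnight, all without rocking. First confirm that your target shows through the remaining pigment, and image a control without primary antibody weekly. Its stria should stay dim.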